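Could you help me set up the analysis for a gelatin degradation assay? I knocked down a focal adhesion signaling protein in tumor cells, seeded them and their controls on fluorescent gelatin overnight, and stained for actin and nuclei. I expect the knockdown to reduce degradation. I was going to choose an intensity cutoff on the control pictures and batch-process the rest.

Look through the untouched pictures from every group first, with actin alongside. Your knockdown cells may tear gelatin that withstands controls, and counting those holes could conceal or flip the reduction you expect.

Have someone blinded mark clean-edged holes bordered by bright, rumpled coating. Leave holes and rumples out of background correction and degradation scoring, then use one cutoff, taking area and nuclei from what remains. Report tearing and excluded cells separately. This distinction rests on judgment, so check uncertain cases with GM6001, which should block most digestion without stopping tears.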